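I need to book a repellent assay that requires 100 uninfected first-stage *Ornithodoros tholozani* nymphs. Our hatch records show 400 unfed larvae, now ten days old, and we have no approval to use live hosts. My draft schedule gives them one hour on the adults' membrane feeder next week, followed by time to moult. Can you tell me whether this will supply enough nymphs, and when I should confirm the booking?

Nymph yield depends on larval engorgement, and these larvae feed poorly through membranes but will engorge when submerged in blood. Your scheduled meal could therefore leave you with very few nymphs.

At 14–32 days after hatching, immerse groups of five in 100 µL of heparinized bovine blood overnight at 35°C. Wash three times in phosphate-buffered saline, dry, and house individually.

Begin with a few tubes, since the best duration is unsettled. Multiply your remaining larvae by the fraction that engorge and the fraction of those that moult. Book once that estimate comfortably exceeds 100.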